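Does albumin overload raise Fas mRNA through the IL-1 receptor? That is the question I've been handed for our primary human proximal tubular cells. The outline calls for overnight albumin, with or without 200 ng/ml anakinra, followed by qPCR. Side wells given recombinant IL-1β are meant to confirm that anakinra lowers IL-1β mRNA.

I need Fas measured in those side wells too. Against 2.5 ng/ml IL-1β, this anakinra dose cuts IL-1β mRNA around tenfold but leaves Fas induced. About 40 pg/ml nearly maximizes Fas, so I suspect residual signaling suffices.

I'll find Fas's responsive range by diluting IL-1β, then try higher, nontoxic anakinra doses against a fully inducing challenge that covers the albumin cultures' exposure. That fix is unproven. Until ligand-induced Fas comes back near baseline, I'll log any unchanged albumin response as unresolved.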